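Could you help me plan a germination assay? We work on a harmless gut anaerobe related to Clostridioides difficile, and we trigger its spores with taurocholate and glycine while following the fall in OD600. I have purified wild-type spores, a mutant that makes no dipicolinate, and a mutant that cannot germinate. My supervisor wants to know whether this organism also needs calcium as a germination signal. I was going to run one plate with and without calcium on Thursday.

A quick comparison against thoroughly stripped buffer could label calcium an essential signal when it is dispensable. In C. difficile, calcium serves as a co-germinant at roughly millimolar levels, but germination also appears to need low-micromolar amounts, probably as a cofactor. Stripping removes both. Your organism may differ, so test the two roles separately.

1. Use the dipicolinate-free mutant, because wild-type spores can release enough calcium to stimulate their neighbors.
2. Most importantly, make the minus wells with ordinary buffer, without chelator or Chelex treatment, and label them "no added calcium." Start with 0.2% taurocholate and 50 mM glycine. Give the comparison wells millimolar CaCl2.
3. In separate wells, titrate EGTA from zero to 50 µM, with closely spaced doses between 2 and 10 µM. Find the lowest dose that largely blocks germination. About 5 µM is typical for one C. difficile background in HEPES/NaCl at pH 7.5, but you need your own value.
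4. At that dose, compare no addition, EGTA alone, equimolar CaCl2 alone, and both together.
5. Run the nongerminating mutant to measure settling, and include a stronger stimulus, such as 1% taurocholate with 10 mM glycine. Dipicolinate-free spores give smaller OD changes and may need more glycine, so confirm weak responses by time-lapse phase-contrast microscopy.

If the spores germinate with no added calcium, the calcium signal is dispensable. If EGTA inhibits, matched calcium at least partly rescues, and that calcium alone does not stimulate, you also have support for a separate trace requirement. If calcium alone stimulates, that dose cannot distinguish the roles.

Avoid calling germination calcium-independent, since your minus wells retain traces. Treat the cofactor explanation as an inference, because no target has been identified and EGTA binds other metals too.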